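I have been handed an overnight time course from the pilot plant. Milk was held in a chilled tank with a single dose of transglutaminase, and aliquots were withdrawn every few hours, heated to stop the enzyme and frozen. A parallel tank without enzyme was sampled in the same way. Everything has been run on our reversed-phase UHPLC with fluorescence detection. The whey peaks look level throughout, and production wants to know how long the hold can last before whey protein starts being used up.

It is tempting to answer that the whole night is fine, but I need to know what is under those peaks. Transglutaminase can lower whey monomers while their reversed-phase peaks stay level or rise, probably because linked products emerge alongside them. Those products still contain tryptophan, so they fluoresce too, and sharper UHPLC peaks do not guarantee separation. I do not know the bias on this instrument and will have to check it.

First, I will pair each aliquot with the enzyme-free one from the same hour. Holding time takes the place of a dose series. I also want unheated starting milk, so that I can recognise damage from the stopping step.

Next, I will divide each whey area by its partner's area. Anything above one, beyond our repeatability, means interference, since the tank cannot make whey protein. Values around one leave the question open.

The deciding step is a non-reducing 4–20% SDS-PAGE gel of the whole time course, with milk protein standards. If whey monomer bands fade with time relative to their partners, protein is being modified, however flat the traces are. To quote percentages, I need densitometry calibrated within its linear range. Surviving bands will not tell me whether the protein is natively folded. Our size-exclusion column is no shortcut, because casein monomers overlap the whey proteins there.

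For an overall figure, I will bring portions to pH 4.6, pass them through 0.45 µm filters and submit them for Dumas nitrogen. After allowing for dilution and non-protein nitrogen, I will multiply by 6.38 and divide treated by control. That cannot distinguish individual proteins and would include soluble cross-linked material, so the filtrates get gel lanes too.

I will recommend the longest hold for which these measurements rule out a meaningful loss. Today I can only send production the areas and say that survival remains unverified.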